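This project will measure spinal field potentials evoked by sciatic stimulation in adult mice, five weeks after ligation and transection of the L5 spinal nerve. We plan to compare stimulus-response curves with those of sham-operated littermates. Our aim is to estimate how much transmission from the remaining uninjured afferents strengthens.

The five-week delay could let L5 reconnect. In Sprague Dawley rats, it regrows around the ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. Whether mice do likewise is unsettled, so we will start with the remedy that abolishes evoked L5 responses in rats. Immediately before recording, we will free the stump and all regrowth and re-cut them at the original injury. We will then check that sciatic stimulation activates the L4 dorsal root but not L5. Only injured mice passing this check will contribute to our estimate.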